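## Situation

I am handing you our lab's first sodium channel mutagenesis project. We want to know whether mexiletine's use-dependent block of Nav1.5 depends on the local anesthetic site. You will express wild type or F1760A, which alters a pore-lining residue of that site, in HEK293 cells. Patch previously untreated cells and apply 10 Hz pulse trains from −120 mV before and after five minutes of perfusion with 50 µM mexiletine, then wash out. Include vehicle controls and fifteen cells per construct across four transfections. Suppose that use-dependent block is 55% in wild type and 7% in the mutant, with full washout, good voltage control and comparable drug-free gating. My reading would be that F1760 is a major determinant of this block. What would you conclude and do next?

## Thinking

A fall from 55% to 7% is large, so I would ask whether anything could remove use-dependent block without F1760 being important to the drug's action.

The strongest candidate is altered gating. Mexiletine prefers open and inactivated channels, and a mutant that inactivated less or recovered faster could escape block indirectly. Your comparable drug-free gating argues against that, and the trains before treatment show how much current each construct loses through pulsing alone. Holding at −120 mV also keeps channels well available at the start.

Next I would consider the recording. Large sodium currents can escape the clamp and distort fractional block, but voltage control is good. Rundown or a drifting inactivation curve could imitate drug action over five minutes, but the vehicle controls and full washout answer that. Previously untreated cells exclude carryover, and fifteen cells per construct over four transfections make one odd batch an unlikely cause. Small endogenous HEK293 currents could hardly account for a difference this size in well-expressing cells.

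Could the mutant be so strongly blocked at rest that little remains to develop during the train? Your first pulses before and after drug would already reveal that. It would also be surprising, since I know this phenylalanine as a residue whose replacement generally weakens local anesthetic binding. The mutation might alternatively let the drug leave faster between pulses, but that would be an explanation of how F1760 determines use dependence, and your claim would stand.

I would therefore conclude, with high confidence, that F1760 is a major determinant of use-dependent block by 50 µM mexiletine at 10 Hz, supporting involvement of the local anesthetic site. Your wording is appropriately limited, as it claims neither direct contact nor a particular change in affinity. The remaining 7% does not require a second site, because a weakened one could produce it.

I would run the project exactly as you describe and, given these numbers, write it up with the individual cells displayed by transfection. Your question needs no further experiment.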